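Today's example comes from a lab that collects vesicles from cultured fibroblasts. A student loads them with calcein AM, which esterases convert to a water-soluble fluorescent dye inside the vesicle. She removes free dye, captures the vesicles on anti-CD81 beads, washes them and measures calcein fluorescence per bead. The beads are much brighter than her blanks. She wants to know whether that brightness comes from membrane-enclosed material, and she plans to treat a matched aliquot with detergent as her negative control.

Before approving any lysis control, ask what the broken pieces would look like to the detector. There is a known difficulty when you capture by one surface protein and detect a second. Fragments can still carry both, which is probably why Tween-20 can increase the signal in those assays. There, about 20 minutes of cooled sonication without detergent is the better-supported control.

Now look at what our student measures. Her signal is a soluble dye held inside a sealed compartment. Open the membrane and the dye escapes, and the wash carries it off. A fragment may stay attached to the bead through CD81, but it has no trapped dye to contribute. Her detergent control is the right one, and she can run it in the ordinary way.

First, she splits one loaded preparation into equal aliquots, with replicates, and captures them on equal numbers of beads.

Second, she adds a standard lysing detergent, say 1% Triton X-100, to one set and the same volume of buffer to the other. Both sit for about 15 minutes at room temperature in the dark.

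Third, she takes vesicle-free buffer through the same dye loading, cleanup and capture, preparing one blank with detergent and one without.

Fourth, she washes all the beads identically, resuspends them in the same buffer and reads them at the same settings. Pay attention to that wash, because released calcein still fluoresces and needs to be removed.

Finally, she calculates the remaining fraction as (treated − detergent blank)/(untreated − buffer blank).

A value near zero supports the conclusion that the fluorescence depended on membranes. If much of it remains, she should check for incomplete lysis, poor washing or dye stuck to something else on the beads. Those are routine checks, and she has no reason to add a sonication series.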